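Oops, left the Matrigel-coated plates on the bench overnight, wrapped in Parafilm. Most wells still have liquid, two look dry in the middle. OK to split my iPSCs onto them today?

Yes, use the wells that stayed covered, and skip the two with dry centers. One night at room temperature, sealed and wet, is usually fine for Matrigel. Where it has dried, attachment tends to be patchy and colonies are more likely to differentiate, and adding liquid back doesn't reliably restore it.

Before you lift the cells, cross out the dry wells on the lid and check that the liquid in the others is clear and covers the whole surface. Warm the plates in the incubator for 20 to 30 minutes, aspirate just before seeding, and add medium straight away. Split at your normal ratio, with 10 µM Y-27632 if you usually use it or are plating single cells.

If losing two wells leaves you short, you have a few options:

- Coat fresh wells today. Thaw an aliquot on ice, dilute it in cold DMEM/F12 at your usual dilution for that lot, and add 1 mL per well of a 6-well plate. They'll be ready after an hour at room temperature. This is the best choice for an irreplaceable clone or cells going straight into a differentiation.
- Seed fewer wells if this is just maintenance, and freeze or discard the surplus cells so you don't crowd them.
- Feed today and split tomorrow if the culture is no more than about 70% confluent and the colonies still look compact.

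If you can spare it, keep one well of the parent culture unsplit overnight as a backup. Tomorrow you should see small, attached colonies across each new well, including the middle. Some floating cells are normal, but if most haven't attached, passage the backup onto a fresh coat.

For future batches, store the sealed plates level at 4°C and use them within about a week. An extra 1 mL of DMEM/F12 per well helps, because the meniscus leaves the center shallowest and it dries first.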